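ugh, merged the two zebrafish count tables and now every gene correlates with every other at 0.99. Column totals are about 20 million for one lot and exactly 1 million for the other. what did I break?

You've almost certainly merged raw counts with a table that was already normalised. Totals of exactly 1 million mean CPM or TPM, while 20 million looks like raw reads. Every gene is therefore about 20 times higher in one lot, and that shared jump swamps the correlations.

Go back to raw counts for the second lot, ideally from the same annotation and quantification pipeline, and merge by gene ID. Then filter out low counts and normalise everything together with DESeq2's vst or edgeR's TMM and log CPM. Don't just multiply by 20, since that won't restore real counts.

If you can't get the counts or FASTQs, find out which unit you have. For CPM, convert the raw lot to CPM too. For TPM, you'll need matching gene lengths to convert it. Then take log2 with a small pseudocount, and use limma-trend for any testing, because DESeq2 needs counts.

Afterwards, run a PCA coloured by lot. Some separation will probably remain, so include lot in the model for differential expression, or use removeBatchEffect before calculating correlations. That only works if your conditions aren't split entirely between the lots. Random gene pairs should end up with correlations centred near zero.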